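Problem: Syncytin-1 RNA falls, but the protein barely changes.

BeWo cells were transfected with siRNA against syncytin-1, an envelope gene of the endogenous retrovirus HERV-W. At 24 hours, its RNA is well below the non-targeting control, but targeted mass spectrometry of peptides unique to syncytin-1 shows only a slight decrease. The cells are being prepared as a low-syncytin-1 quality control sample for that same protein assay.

Likely cause: Protein made before transfection has not yet turned over.

Scope: Retroviral knockdowns need wider checks when a downstream effect, such as inflammatory signaling, is credited to one family. Unrelated families can decline alongside it, possibly through interferon or NF-κB feedback, and could account for some of that effect. This preparation only needs to contain less of the target's own protein, which is measured through unique peptides. Changes in other families would not alter that reading, so routine optimization is enough.

Remedy:

1. Repeat the transfection and harvest at 48, 72 and 96 hours, with a matched non-targeting control each time.
2. Check that the RNA stays low, using 2^(−ΔΔCt) with stable reference genes.
3. Digest equal amounts of total protein and normalize the peptide signals to their internal standards. Divide each knockdown value by its matched control.
4. If the RNA rebounds before the protein falls, transfect a second time or try another siRNA.
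5. Use the earliest harvest that reaches the required protein level with healthy cells, and label the sample with its measured value.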